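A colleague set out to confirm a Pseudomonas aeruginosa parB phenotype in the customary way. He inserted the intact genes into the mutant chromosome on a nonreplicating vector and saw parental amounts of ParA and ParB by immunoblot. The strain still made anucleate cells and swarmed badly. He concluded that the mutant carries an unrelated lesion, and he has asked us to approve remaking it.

That conclusion is premature. Ordinary-looking protein levels do not guarantee rescue in a parB integrant, even for segregation. The precedent is limited and its mechanism unresolved, but he can settle his own case directly. He should obtain a second crossover, rebuilding with sacB if necessary, and verify by PCR and sequencing that only the wild-type locus remains. He should then repeat the cell counts and motility assays beside the parent, mutant and integrant under matched conditions. Recovery places the cause in the exchanged region. Continued failure would justify hunting for another lesion.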